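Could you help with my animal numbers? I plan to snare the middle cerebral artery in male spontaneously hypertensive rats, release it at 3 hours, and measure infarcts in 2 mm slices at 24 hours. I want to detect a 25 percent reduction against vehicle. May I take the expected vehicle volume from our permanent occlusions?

You are letting an uninterrupted blockage stand in for one that ends. That fails if restoring supply adds damage, which in this model requires a long wait. Release at 6 hours can give about 1.5 times the permanent volume, so permanent occlusion is no ceiling, despite the earlier plateau. Laboratories differ on this, and anyone releasing that late should check it.

Your release, however, is at 3 hours. From 2 to 4 hours, expect roughly the permanent volume, so go ahead. Take a quarter of your permanent mean as the difference, and use about 16 × (SD / difference)² + 1 rats per group, before exclusions, for 80 percent power at a two-sided 5 percent level.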